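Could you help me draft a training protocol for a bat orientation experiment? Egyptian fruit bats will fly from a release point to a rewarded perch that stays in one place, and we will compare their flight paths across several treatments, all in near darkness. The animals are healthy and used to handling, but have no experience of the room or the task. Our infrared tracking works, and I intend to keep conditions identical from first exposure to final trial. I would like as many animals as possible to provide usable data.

Teach the task with the room lit before you ask for it in near darkness. Keeping conditions identical sounds rigorous, but it may leave inexperienced bats unable to learn where the perch is. This highly visual species probably memorises the space by eye and draws on that memory when light is scarce.

1. Provide roughly 28 lx, secure the perch and mark its position. Allow free flight until the food is discovered, with unreachable food elsewhere so that smell does not give the answer.
2. Run lit trials from varied starting places, resting animals for three minutes after landings. Each must achieve 80% success on two successive days.
3. Reduce illumination to your experimental level, preserving the layout, and have each meet that requirement again. Accept repeated approaches, but log direct landings separately.
4. Begin treatments only after this second pass.

If an animal stalls, extra lit practice or gradual dimming is sensible, though neither has been tested. Support for the whole sequence is modest, so follow individual learning curves. Should too few qualify, revisit the lighting before obtaining more bats.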